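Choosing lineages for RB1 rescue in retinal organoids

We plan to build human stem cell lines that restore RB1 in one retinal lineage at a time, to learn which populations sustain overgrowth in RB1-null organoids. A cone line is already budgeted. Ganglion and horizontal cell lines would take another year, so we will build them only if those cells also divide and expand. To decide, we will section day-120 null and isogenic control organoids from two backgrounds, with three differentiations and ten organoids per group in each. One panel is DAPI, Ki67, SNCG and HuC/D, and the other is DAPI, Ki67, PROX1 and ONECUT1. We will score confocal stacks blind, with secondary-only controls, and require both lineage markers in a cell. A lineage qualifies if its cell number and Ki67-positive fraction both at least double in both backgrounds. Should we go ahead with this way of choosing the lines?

Two backgrounds, independent differentiations and blind scoring should protect you from a clonal quirk or a hopeful eye. Confocal stacks should also stop you assigning a Ki67-positive nucleus to its neighbour's cytoplasm. My concern is whether a correctly stained, dividing cell belongs to the lineage you assign it to.

ONECUT1 marks horizontal cells, but it is also expressed in the progenitors that make both horizontal cells and cones, and early in cone development. PROX1 appears in cycling progenitors too. If RB1 loss holds cells near that branch point, you could get many more dividing double-positive cells without any horizontal cell having divided.

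SNCG with HuC/D is reasonable evidence of ganglion identity in normal retina. However, RB1-null cone precursors can lose differentiated features and turn on neuronal and ganglion-associated genes as they become tumour-like. Requiring both markers helps little if one change of state induces both. Secondary-only controls won't catch this because the staining would be real, and isogenic controls won't because they lack the abnormal population.

That risk bears directly on your threshold. By day 120, ganglion cells are usually sparse, and almost none should be cycling in controls. Cone-like cells are likely to be abundant in the nulls, so even a small share carrying these markers could double both measures. I would expect such an error to repeat in both backgrounds, and neither panel has a photoreceptor marker to expose it. I can't say how often it will happen, but I am confident that the present panels cannot distinguish it from the result that would cost you a year.

I would therefore add CRX to both panels before going ahead. It suits this purpose better than RXRG, which ganglion cells can also express. In the horizontal panel, also stain for VSX2 and OTX2 to flag progenitors, pooling them with CRX in one exclusion channel if necessary. Apply your doubling rule only to double-positive cells that lack these signals, and build the extra lines only if those cells still qualify.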